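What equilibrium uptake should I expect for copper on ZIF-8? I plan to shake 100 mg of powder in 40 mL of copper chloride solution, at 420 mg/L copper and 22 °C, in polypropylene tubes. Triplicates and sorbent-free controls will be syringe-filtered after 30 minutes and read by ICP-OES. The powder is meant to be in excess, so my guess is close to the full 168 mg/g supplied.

Best answer: The usual worry is copper lost to tubes and filters, but your sorbent-free controls will account for that.

I would look harder at using one short exposure to describe the final state of a material that may not survive the liquid. We expect uptake to climb and level off because we picture a fixed set of binding sites. If the solid rebuilds itself more slowly than it captures a solute, some occupied sites can disappear, and their contents go back into solution.

ZIF-8 can turn into a different crystalline phase in copper chloride, and your half-hour sample may fall near its best moment. You could get about 150 mg/g in all three tubes, take that as confirming your guess, and publish an equilibrium value that is too high.

Copper uptake by ZIF-8 can overshoot even with sorbent in excess, settling 20–25% below a reproducible 30-minute value. For you that would mean roughly 115–120 mg/g. The cause is probably weak binding together with framework collapse, and not every laboratory finds the drop, so test your own powder.

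Set up tubes for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours, and filter each promptly. Plot dissolved copper against time before fitting anything. A minimum followed by a rise larger than your replicate scatter indicates release. Calculate equilibrium uptake from several successive late points that agree within error, and list any peak separately as transient uptake.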